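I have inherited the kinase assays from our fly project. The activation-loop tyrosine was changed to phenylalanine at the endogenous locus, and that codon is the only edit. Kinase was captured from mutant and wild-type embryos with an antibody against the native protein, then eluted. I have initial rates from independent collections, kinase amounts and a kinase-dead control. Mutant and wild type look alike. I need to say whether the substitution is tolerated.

Only one codon was edited, so this enzyme was made and assayed without a fusion partner. With an MBP or GST fusion, I would want a second tag and cleaved protein, since a partner can hide or magnify a mutant's weakness. Nothing of that kind is attached here, and the ordinary comparison stands.

I will normalize rates to kinase amount, subtract the dead-control background and divide mutant by wild type for each collection. If those ratios confirm retained activity, I will report that phenylalanine is tolerated in this assay.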